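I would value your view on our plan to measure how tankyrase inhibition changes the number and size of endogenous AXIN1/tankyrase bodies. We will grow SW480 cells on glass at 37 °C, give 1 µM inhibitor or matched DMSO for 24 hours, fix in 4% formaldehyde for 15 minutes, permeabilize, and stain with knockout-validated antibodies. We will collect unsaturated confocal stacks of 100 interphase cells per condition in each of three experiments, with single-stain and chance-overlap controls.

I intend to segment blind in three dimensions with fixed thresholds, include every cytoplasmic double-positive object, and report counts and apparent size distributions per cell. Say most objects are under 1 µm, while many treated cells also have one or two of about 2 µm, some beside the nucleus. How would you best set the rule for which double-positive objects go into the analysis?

Any rule narrower than yours would need evidence that some double-positive objects are a different thing from the bodies you mean to count. Knockout validation makes off-target staining unlikely, the single stains cover bleed-through, and your chance-overlap control addresses coincidences in more crowded cells. Restricting the analysis to interphase also removes mitotic spindle poles, where tankyrase collects.

Is there reason to doubt the large objects beside the nucleus? One or two in that position could suggest centrosomes or deposits of aggregated protein. But ordinary centrosomes are present in the DMSO cells too, so new accumulation there would still be an effect of treatment. Only some of your large objects are perinuclear, and much of an SW480 cell's cytoplasm lies near the nucleus anyway. Moreover, inhibition stabilizes AXIN and tankyrase, both of which polymerize, so a few 2 µm assemblies are a plausible part of the response. You are measuring number and size without claiming that every body degrades β-catenin. A size or position cutoff would selectively remove objects from treated cells and understate the change you set out to measure.

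That stabilization does mean treated cells will probably be brighter. At a fixed threshold, a brighter spot has a larger outline, faint spots become countable, and close neighbours can merge. This matters most for the submicron objects near the resolution limit, and it could shift the magnitude of your effect. It is unlikely to turn a diffraction-limited spot into one 2 µm wide in unsaturated images, and reporting apparent size already acknowledges the limitation.

I would keep your rule and include every cytoplasmic object that passes the same fixed thresholds in both channels, whatever its size or distance from the nucleus. Your per-cell distributions will show the large bodies without letting them dominate an average, and the three experiments remain your independent replicates. I cannot tell from these images whether large and small bodies function alike, but I am confident that both belong in this measurement. Go ahead as planned.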